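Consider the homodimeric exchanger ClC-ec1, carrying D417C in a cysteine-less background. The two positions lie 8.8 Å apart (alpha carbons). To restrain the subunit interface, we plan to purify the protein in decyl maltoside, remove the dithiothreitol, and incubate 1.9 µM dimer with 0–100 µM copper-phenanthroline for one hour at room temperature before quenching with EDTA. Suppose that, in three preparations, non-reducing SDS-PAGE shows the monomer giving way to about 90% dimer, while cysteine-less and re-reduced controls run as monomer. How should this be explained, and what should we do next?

A non-reducing gel reports whether two polypeptides are covalently joined. The cysteine-less control shows that the band requires residue 417, and its loss on reduction identifies a disulfide. Without crosslinking, SDS would separate the native dimer into monomers, as it does in these controls.

The gel cannot show whether the joined subunits came from the same dimer. With one cysteine per subunit, bonds between colliding dimers would give the same band. The two routes are very unequal, however. Partners held about 9 Å apart have an effective concentration roughly in the millimolar range or above, against 1.9 µM for other dimers, each surrounded by a detergent belt. Collisions could compete only if the internal reaction were disfavored around a thousandfold or the protein aggregated. The alpha carbons must approach to within roughly 7 Å, but a movement of about 2 Å is plausible over an hour of irreversible trapping.

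Oxidation after denaturation could also produce dimer, but EDTA suppresses the catalyst, and SDS separates the partners into a dilute solution. A 90% yield that depends on copper-phenanthroline is unlikely to arise that way. Adding N-ethylmaleimide at the quench would readily close off this route.

The best explanation is an efficient disulfide between the two Cys417 residues within the native dimer. It shows that these positions can approach closely, though not how often they do so. The next step is to take the lowest oxidant concentration giving maximal crosslinking and remove the reagents by gel filtration, which will also reveal any linked dimers as tetramers or larger species. The dimer peak should then be reconstituted for chloride and proton transport measurements, alongside untreated, re-reduced and oxidant-treated cysteine-less protein. Inhibition that tracks crosslinking and reverses on reduction would suggest that transport needs movement here, while unchanged activity would show that this restraint is tolerated.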